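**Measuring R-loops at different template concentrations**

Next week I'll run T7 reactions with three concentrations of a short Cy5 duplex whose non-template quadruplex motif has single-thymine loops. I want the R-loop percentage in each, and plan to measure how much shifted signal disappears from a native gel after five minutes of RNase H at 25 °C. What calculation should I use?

Use the undigested lane: 100 × (both R-loop bands) / total DNA signal. With such short loops, the faster band partly withstands mild RNase H, so disappearance underestimates yield.

Identify the bands by replacing GTP with 1 mM ITP (neither forms) or 1 mM 7-deaza-GTP (only the slower is suppressed), each with 4 mM GMP. Exclude signal matching quadruplex-folded, untranscribed DNA.

Labs' results differ, so check your digest alongside 15 to 30 minutes at 37 °C, which can clear both bands. Switch to subtraction only if both vanish.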